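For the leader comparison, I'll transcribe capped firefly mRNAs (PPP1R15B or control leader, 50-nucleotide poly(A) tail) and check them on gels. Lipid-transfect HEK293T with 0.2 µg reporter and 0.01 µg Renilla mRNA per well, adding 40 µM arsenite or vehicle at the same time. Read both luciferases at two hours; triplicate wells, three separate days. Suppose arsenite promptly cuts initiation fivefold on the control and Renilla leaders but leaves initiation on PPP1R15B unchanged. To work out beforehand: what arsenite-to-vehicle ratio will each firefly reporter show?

Transfected mRNA needs no transcription or processing and is translated once it reaches the cytosol. Because arsenite goes in at the same time and acts promptly, essentially all luciferase is made under treatment, with no earlier enzyme pool to dilute the effect. The two-hour signal therefore tracks initiation, assuming comparable delivery and mRNA survival.

Expected raw arsenite-to-vehicle ratios are roughly 0.2 for control firefly and roughly 1 for PPP1R15B firefly. Renilla also falls to about 0.2, so firefly/Renilla normalisation gives about 1 for the control and about 5 for PPP1R15B. Report both versions, since that fivefold normalised rise reflects sustained PPP1R15B translation against a falling reference.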